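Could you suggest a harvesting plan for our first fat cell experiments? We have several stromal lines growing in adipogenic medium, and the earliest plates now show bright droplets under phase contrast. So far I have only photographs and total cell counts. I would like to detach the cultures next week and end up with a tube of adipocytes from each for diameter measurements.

Save an unspun sample, centrifuge gently, and inspect both pellet and upper fraction before discarding anything. Cultured adipocytes can sink or float, and nobody knows why cultures differ, so skimming alone could lose them. After six days' induction, expect OP9 pellets to contain every stage, about 7–40 µm, with many cells exceeding 35 µm. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can produce floaters. Evidence on recovery is thin, so compare counts and sizes against your saved sample. Collect and wash any floating layer. For pelleted adipocytes or defined sizes, sort gently by size.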